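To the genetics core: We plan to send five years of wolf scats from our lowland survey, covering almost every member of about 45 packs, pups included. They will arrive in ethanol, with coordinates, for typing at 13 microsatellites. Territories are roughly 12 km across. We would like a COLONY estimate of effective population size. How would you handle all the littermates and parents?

We would drop one member of each closely related pair sampled within a set distance. That distance needs care, because a rule for tidying data can steer any statistic computed from what remains. With coverage as complete as yours, a long reach removes animals settled next door as well as young still at home.

You might expect that to push Ne upward, since the method treats scarce siblings as a sign of many parents. In densely sampled wolves it can do the reverse, with estimates about 40% lower at 25 km than at 10 km. Nobody has established why, and the evidence is limited to one expanding population, but your design is similar enough that wide thinning could overstate how fast diversity is being lost.

We propose to keep removal to your territory scale of 12 km. We will choose the first-degree relatedness threshold, perhaps 0.45, by simulating pairs from your allele frequencies, and will also report estimates and sample sizes at 8, 15 and 25 km. Please send yearly pack counts. Demographic Ne in European wolves is roughly the number of packs, so we will check for a result near 45, using the latest counts if numbers are growing.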